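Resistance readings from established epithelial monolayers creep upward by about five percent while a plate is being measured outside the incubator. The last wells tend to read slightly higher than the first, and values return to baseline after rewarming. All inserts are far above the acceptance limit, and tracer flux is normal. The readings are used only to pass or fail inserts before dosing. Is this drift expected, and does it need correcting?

Yes, the drift is expected, and it doesn't need correcting for your purpose. As the plate cools, the medium conducts less well and resistance across the tight junctions rises, so a drop of just a few degrees can explain five percent. The higher readings in later wells and the return to baseline on rewarming both fit. With every insert far above the limit and normal tracer flux, it won't change a pass or fail decision.

Carry on as you are, taking out one plate at a time and keeping the timing similar between runs. It would only deserve more attention in two situations:

- If an insert reads within about ten percent of the limit, rewarm it and read it first, since cooling could nudge it into a pass.
- If you later want to compare small treatment effects, measure on a 37 °C warming plate and spread the groups across the reading order. Alternatively, let the plate settle at room temperature for about 20 minutes, using HEPES-buffered medium to hold the pH, and read the blank under the same conditions.

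A line in the protocol stating the measurement conditions and the usual drift is enough to document it.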